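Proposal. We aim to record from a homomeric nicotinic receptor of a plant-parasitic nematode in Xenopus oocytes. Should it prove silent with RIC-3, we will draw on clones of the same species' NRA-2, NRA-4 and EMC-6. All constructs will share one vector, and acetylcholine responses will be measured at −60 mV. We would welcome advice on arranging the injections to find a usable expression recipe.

Review. You have several possible cures for one fault, and could easily administer them all together. Interventions aimed at the same process can conflict, however, so the failure of the whole says little about the parts.

With a silent filarial receptor, these helpers can each support a small current yet yield almost none jointly. Disordered assembly and overloaded translation are both possible reasons. For your species this is only a suspicion, but if it holds, a combined injection would make a recoverable receptor look hopeless.

Do not assume that the helpers' benefits add up. Give each its own group on top of receptor plus RIC-3, separating even NRA-2 from NRA-4, and run the baseline and a proven receptor alongside. Start at 12.5 ng per cRNA in 50 nL, and compare 12 to 15 oocytes per group on matching days, through day three or later. Confirm the best addition in a second batch, then test it with one further helper, which should show whether combining helps or harms here. Accept the pair only if its current is larger. If all the single additions fail, try pairs anyway.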